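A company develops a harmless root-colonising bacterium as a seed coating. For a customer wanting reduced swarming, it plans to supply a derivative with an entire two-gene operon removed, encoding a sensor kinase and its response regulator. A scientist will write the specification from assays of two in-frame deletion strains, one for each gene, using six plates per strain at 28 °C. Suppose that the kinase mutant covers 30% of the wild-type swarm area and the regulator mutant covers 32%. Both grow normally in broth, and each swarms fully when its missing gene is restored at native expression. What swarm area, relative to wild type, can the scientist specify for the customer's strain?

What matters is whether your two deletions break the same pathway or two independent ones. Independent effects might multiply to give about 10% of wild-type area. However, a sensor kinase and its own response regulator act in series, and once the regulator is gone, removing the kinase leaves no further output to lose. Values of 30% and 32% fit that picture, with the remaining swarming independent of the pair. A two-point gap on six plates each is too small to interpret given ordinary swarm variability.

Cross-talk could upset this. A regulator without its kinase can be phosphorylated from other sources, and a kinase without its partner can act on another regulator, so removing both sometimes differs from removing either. What if the leftover protein were itself holding back the swarm in each mutant? You would see two impaired strains, both of which could grow normally in broth. Each would recover when its missing gene was restored, because the stray protein would have its partner again. Their areas could even be similar, if both disturbances reached the same motility machinery. That is everything you have observed, yet the customer's strain, with neither protein, would have lost the cause of the defect.

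So two accounts fit your results and disagree about the product. If swarming needs the pair's signal, the operon deletion should stay near 30%. If unpartnered proteins do the damage, it could be near 100%. The first account is more economical, but that is too little to support a promise, and further plates of the single mutants would not separate them. The deciding strain has to be made for the customer anyway.

You cannot yet specify any reduction, since removing both genes might restore normal swarming. Make the full deletion, measure it against wild type on six plates each at 28 °C, and specify what it shows.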